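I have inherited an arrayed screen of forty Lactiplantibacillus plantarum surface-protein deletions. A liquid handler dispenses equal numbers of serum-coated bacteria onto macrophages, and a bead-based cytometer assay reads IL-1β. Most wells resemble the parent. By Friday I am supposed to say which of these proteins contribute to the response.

The robot equalizes only what goes in. A weak inducer that gets eaten more readily could pass for the parent. I'll rerun the strains with and without serum coating, pairing IL-1β with internal counts from staining before and after permeabilization. Counts alone won't settle it, since external bacteria can trigger release and coating can itself dampen it. Before blaming uptake, I need to titrate inocula to matched intracellular loads, or verify a cytochalasin D block in mutant and parent and see whether release falls. Until then, those proteins stay marked unresolved.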